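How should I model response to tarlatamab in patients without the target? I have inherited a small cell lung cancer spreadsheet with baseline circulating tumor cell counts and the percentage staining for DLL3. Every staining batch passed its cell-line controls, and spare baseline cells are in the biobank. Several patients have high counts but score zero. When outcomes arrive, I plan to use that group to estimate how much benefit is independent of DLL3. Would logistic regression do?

The usual approach codes zero staining as "no target," but that label may be wrong, and regression cannot repair it. Some DLL3 antibodies detect the cytoplasmic tail, while tarlatamab uses the extracellular domain. A tumor with an alternatively spliced tail could score zero yet respond through DLL3, which you would misread as target-independent benefit. Neither high cell counts nor passing batch controls reveal a patient's splicing.

Ask which epitope was stained. If it was the tail, relabel those rows "cytoplasmic epitope not detected." Then request two tests on the banked cells, regardless of outcome. One is extracellular staining, ideally without permeabilization. The other is amplification and sequencing of the tail-encoding transcript region, with a positively staining control. Gene-level counts are no substitute.

Code surface-positive samples with altered splicing as probable false negatives. Code those negative for both domains with little RNA as low expressers, and leave the others unresolved.

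The mechanism is tentative and this classification is not clinically validated. Even confirmed low expressers may carry DLL3 below detection or at unsampled sites, so their responses would not prove independence.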